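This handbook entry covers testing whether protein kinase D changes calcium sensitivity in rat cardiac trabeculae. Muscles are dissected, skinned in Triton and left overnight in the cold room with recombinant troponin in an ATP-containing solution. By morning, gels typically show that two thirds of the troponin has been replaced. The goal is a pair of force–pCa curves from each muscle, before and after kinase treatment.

The usual approach treats exchanged muscle as largely unphosphorylated, yet its troponin I can carry nearly one phosphate per molecule, enough to hide a response. Retained kinases probably act overnight, although this is unproven.

1. Finish the exchange and mount the muscle first, because phosphate removed earlier can return.
2. Clear ATP with three rinses of rigor buffer (25 mM imidazole, 153 mM potassium propionate, 1.5 mM MgCl₂, 10 mM EGTA, 1 mM DTT).
3. Rinse three more times, omitting EGTA and adding 1 mM MnCl₂, because the enzyme requires free manganese.
4. Incubate in this solution with lambda phosphatase (3,000 units/mL, one hour, room temperature) to strip both native and recombinant troponin I.
5. Rinse in relaxing solution for ten minutes, three times. Set sarcomere length and measure promptly to limit rephosphorylation.
6. Confirm less than 0.1 mol Pi/mol by Phos-tag blotting, including a time-matched muscle without added kinase to reveal drift.

Other myofilament proteins are stripped too, so omit this treatment when their native phosphorylation matters.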